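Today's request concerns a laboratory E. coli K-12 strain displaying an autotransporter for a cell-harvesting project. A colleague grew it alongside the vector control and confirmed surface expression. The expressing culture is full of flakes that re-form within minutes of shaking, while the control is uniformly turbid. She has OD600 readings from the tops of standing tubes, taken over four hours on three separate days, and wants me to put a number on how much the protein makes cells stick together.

Those flakes re-form on their own, so the cells already meet and stick in suspension. Had both cultures stayed smooth and settled alike, I would have pelleted them and timed their dispersal on a roller, because some attachments appear only after packing. Here, settling captures the effect, and her readings will do.

I'll calculate percent settled as 100 × (1 − ODₜ/OD₀), plot both time courses, and compare the four-hour values with each day as one replicate. I'll report the difference and its confidence interval as aggregation of suspended cells.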